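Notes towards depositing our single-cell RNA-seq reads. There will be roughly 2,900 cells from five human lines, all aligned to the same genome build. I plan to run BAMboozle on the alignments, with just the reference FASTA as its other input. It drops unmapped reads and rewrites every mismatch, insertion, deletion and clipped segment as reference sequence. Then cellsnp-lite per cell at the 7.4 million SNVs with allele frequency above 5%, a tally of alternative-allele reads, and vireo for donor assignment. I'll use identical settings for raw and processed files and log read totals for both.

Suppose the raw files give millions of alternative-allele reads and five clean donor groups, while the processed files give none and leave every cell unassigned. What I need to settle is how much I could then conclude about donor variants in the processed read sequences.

Genotyping at common SNVs was developed for telling people apart, and it relies on human reads covering sites where donors differ. Millions of alternative-allele reads and five clean groups in the raw files would show that this material meets that requirement. Using the same assay to verify removal adds another assumption, which is that the listed sites represent the unlisted ones.

That assumption deserves a look, since 7.4 million sites are only about 0.2% of the genome, and cell lines also carry rare and culture-acquired variants. For those to survive while every common allele vanished, the processing would have to treat the two classes differently. A tool that masked a list of known variants could do so. BAMboozle receives only the alignments and the reference, so it cannot know which mismatches are common. The panel is therefore a large, fair sample of its handling of substitutions. Indels and clipped segments are not directly tested, but they fall under the same rewriting rule, and unmapped reads, where highly divergent sequence could hide, are dropped.

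A zero could also arise because the processed reads were lost or no longer counted by cellsnp-lite. That would require near-total loss, which the logged totals would expose, and retained reference-allele depth at previously variable sites would confirm that the reads were being examined. The failure of vireo follows from the absent alleles and adds little independent evidence.

With reads retained, the result would be strong evidence that donor variants have been removed from the processed read sequences generally, including rare SNVs outside the panel. For indels and clips, the conclusion rests on the tool's design, and a direct comparison of all reads with the reference would cheaply confirm it. The claim concerns the sequences themselves: expression, splicing and coverage patterns remain and may still distinguish the lines.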